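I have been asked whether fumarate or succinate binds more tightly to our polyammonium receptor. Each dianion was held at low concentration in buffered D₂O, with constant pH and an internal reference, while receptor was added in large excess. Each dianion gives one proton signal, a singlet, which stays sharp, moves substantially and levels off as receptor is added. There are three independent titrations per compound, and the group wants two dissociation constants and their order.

Is there anything here that would make an ordinary fit misleading? Rankings from NMR shifts become tricky when a molecule offers several proton signals, because their apparent Kd values can differ enough that the order depends on which one is followed. In that case I would inspect separate fits, share one Kd where justified, and test the order without each proton.

These compounds each give a single signal, however. Fumarate's two protons are equivalent, as are succinate's four. I have no choice of probe to make and nothing to pool or leave out, so the ordinary fit is right.

The sharp, moving peaks are consistent with fast exchange, and the receptor is in excess. I will fit each titration to δ = δ₀ + Δδmax·L/(Kd + L), where L is receptor concentration, δ₀ is the free shift and Δδmax is the change at saturation. Since the curves level off, Kd and Δδmax can both be determined. I will calculate confidence intervals from the replicates and call the compound with the lower Kd the tighter binder, provided the difference exceeds its uncertainty.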